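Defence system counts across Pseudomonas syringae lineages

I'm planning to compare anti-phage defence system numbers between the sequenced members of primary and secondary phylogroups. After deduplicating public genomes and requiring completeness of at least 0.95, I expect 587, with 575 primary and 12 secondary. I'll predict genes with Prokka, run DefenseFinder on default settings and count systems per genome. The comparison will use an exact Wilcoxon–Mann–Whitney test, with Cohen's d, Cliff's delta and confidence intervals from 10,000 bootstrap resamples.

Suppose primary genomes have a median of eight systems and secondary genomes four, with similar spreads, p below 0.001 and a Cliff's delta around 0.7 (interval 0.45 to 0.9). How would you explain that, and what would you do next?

To be counted, a defence system must survive sequencing and assembly, have its genes called and match a DefenseFinder model. Assembly is the first place it could be lost. Completeness scores reflect core genes, whereas defence systems often lie in repeat-rich islands where contigs break. However, turning eight systems into four would require losing half of them specifically in the secondary genomes. Most systems span only a few kilobases, far less than typical draft contigs, so this is unlikely unless those twelve assemblies are exceptionally poor.

Prokka should call genes about equally well in such closely related bacteria. DefenseFinder then leaves behind unknown or highly divergent systems. Its profiles span much greater evolutionary distances than those between these phylogroups, though, and the systems move horizontally, so a twofold difference in sensitivity to known families is improbable. The count remains one of recognised systems.

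Finally, each count enters the test as a separate observation, although related genomes can share systems by descent even after deduplication. This limits claims about repeated evolution or unsampled strains, but does not undo a descriptive difference between the sequenced members. The unequal group sizes are not themselves a fault, particularly with similar spreads, and the interval already reflects having only twelve secondary genomes.

The likeliest explanation is that the sequenced primary genomes really do carry more known defence systems, about twice as many at the median. A Cliff's delta of 0.7 means that the primary genome has the higher count in about 85% of pairings, with ties split evenly. Greater acquisition or retention of mobile defence islands is a plausible cause, although the counts cannot establish stronger phage pressure. The next steps are to map counts onto a core-genome tree alongside contig N50 and isolation source, identify which system families supply the excess, and check whether they lie in prophages, plasmids or integrative elements.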